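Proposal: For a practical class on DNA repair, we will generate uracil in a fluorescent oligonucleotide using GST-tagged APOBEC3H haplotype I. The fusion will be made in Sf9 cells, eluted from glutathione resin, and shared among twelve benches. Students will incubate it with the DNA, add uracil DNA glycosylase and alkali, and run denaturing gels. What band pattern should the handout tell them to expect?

Review: The exercise relies on one enzyme to create the substrate for another, and assumes that the first survives its preparation. When an upstream reagent quietly stops working, everything downstream looks inert because it has nothing to act on. If the deaminase is disabled by elution, there will be no uracil, and students may see only uncut DNA and blame the repair enzyme.

That is a real prospect, since this fusion can lose all detectable activity when taken off glutathione resin. The evidence is limited and offers no explanation, but such an eluate should not be taken to mean that the cells made inactive enzyme.

Please give the benches freshly washed beads. Capture the protein on the morning of the class, as it also loses activity on refrigerated resin. Each tube needs 18 µL of remixed 50% slurry and 2 µL of 1 µM oligonucleotide, kept suspended at 37°C for two hours. Students should then pellet the beads and process the supernatant. With that change, the handout can predict a shorter band below any remaining substrate, absent when glycosylase is omitted.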